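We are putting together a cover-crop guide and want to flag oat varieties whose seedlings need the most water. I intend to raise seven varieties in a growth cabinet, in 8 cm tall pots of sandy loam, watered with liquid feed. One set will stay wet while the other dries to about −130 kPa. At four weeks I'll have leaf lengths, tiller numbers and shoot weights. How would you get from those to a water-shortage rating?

First find out whether your dry pots also become hard. Moderate drying can roughly triple the penetration resistance of potted loamy sand, and similar resistance stunts young wheat that has ample water and nitrate. That knowledge comes from a few cultivars and one soil, so treat it as something to check with oats in sandy loam. Growth figures alone could make a variety that dislikes hard ground look thirsty.

1. Even out the treatments. Dry pots given less liquid feed get less nitrate, so dose nutrients equally and add water separately. Weigh the pots and adjust watering so that vigorous varieties don't reach the target early.

2. Measure resistance, which is the essential addition. Pack and plant spare pots like the others, and let the oats dry half to target. Push a 2 mm, 30° cone penetrometer 50 mm into dry and wet pots. If readings stay low and close together, rate the varieties on their dry-to-wet ratios and stop here.

3. If resistance clearly climbs, publish it with the matric potential. Wheat is already stunted at 0.75 MPa, and smaller increases might matter. The readings won't identify what is limiting your oats.

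4. If you also want a hard-soil rating, grow the varieties in sand columns standing in nutrient solution, with the water table 30 cm down. From transplanting, rest 17 kg on a 14 cm surface disc, with foam dummies on controls, for roughly 0.75 versus 0.2 MPa. Compare loaded-to-control ratios with your pot ratios for each trait. This is practical, but hasn't been shown to improve variety choice and can't apportion the stunting in dry pots.

5. If you must name the cause, start by trying to vary soil strength and matric potential independently.

Where the pots harden and you haven't separated the stresses, head that column of the guide "Seedling sensitivity to soil drying".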